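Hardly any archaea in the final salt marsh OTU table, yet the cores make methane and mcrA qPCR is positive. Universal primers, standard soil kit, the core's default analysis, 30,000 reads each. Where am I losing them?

Most likely at the PCR, because many "universal" 16S primers amplify archaea poorly. Check the analysis first, though, since that costs nothing. Ask the core for the exact primers, raw reads, unfiltered table and read counts at each step.

1. The primers may miss them. Common V3–V4 pairs are particularly weak on archaea. Run yours through SILVA TestPrime and look at the methanogen orders specifically. If coverage is poor, reamplify the same DNA with the updated 515F/806R pair or 515F-Y/926R.
2. The pipeline may discard them. Some defaults keep only Bacteria, use a bacterial reference alignment or impose length limits that exclude archaeal amplicons. The standard mothur protocol explicitly removes Archaea. An abundance cutoff can also erase rare archaea, especially if it was raised to make a mock community look clean. Classify a few samples' raw reads against full SILVA. If archaea appear, rerun with the offending filter corrected.
3. They may simply be rare. Sulfate reducers outcompete most methanogens in salt marshes, and a small population using methylated compounds can still make measurable methane. At 0.05% of the community, you would expect only 15 reads. Compare mcrA copies with total 16S copies by qPCR on the same extracts. A ratio around 0.001 or below fits very few methanogen reads, although it wouldn't explain missing ammonia oxidisers or Bathyarchaeia, which are often common in marsh sediment.
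4. Extraction may underrepresent them. This is least likely if your mcrA signal came from these same extracts. If the other checks are clear, extract a few samples with stronger bead beating and see whether mcrA copies per gram rise.

If methanogens are the real target, I'd go straight to mcrA amplicon sequencing on the existing DNA, which works even when they are scarce. Archaea-specific 16S primers are better if you want the whole domain. Either way, include DNA from a known methanogen as a positive control, because many commercial mock communities contain no archaea, and keep depth horizons separate so that surface sediment doesn't dilute the deeper methanogenic layers.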